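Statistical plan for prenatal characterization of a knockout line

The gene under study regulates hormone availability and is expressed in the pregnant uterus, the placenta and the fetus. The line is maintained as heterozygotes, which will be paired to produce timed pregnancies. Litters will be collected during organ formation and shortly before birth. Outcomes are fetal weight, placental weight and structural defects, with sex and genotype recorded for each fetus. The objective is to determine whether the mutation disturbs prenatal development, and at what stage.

The conventional analysis treats wild-type littermates as normal. Those fetuses, however, develop in a mutant mother beside mutant siblings, and may themselves be delayed or malformed. Anything affecting the entire litter drops out of the comparison, so a real phenotype could be reported as absent. We will proceed as follows.

1. Breeding. Every collection age will include concurrent wild-type × wild-type matings from the same colony, with breeders of matching age and parity. This is the essential addition, because no statistical adjustment can supply a missing baseline.

2. Sample size. The dam is the unit of replication between crosses. Litter numbers will be calculated from pilot estimates of between-litter variance.

3. Groups. We will distinguish intercross nulls, intercross heterozygotes, intercross wild types and wild types of wild-type parentage. The last two will never be merged. If the gene is imprinted, heterozygotes will be described as being of mixed parental origin.

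4. Model. Fixed effects will be cross, genotype, sex and litter size, and litter will be random. Ages will be analyzed separately, since effects can reverse during gestation.

5. Estimates. We will report the genotype effect (null minus intercross wild type), the cross effect (intercross wild type minus wild type of wild-type parentage) and their total.

6. Defects. A blinded observer will score all four groups. Scores will be plotted against fetal weight, and near-term litters will show whether early abnormalities persist or are consistent with delay.

7. Choice of baseline. Littermates will be accepted as sufficient for an outcome only if the wild-type groups agree within a narrow confidence interval. If they differ, we will examine mating times and litter sizes and report against both.

8. Limits. The precedent is one gene on one background, so we assume no particular size for the cross effect. Attributing it to mother, father or siblings would need follow-up with reciprocal heterozygote × wild-type crosses or embryo transfer.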